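A stem cell biologist would assume that a harmless inhibitor means an unneeded pathway. Yet drugs lowering interferon signalling can hinder mouse blood stem cells in polymer-based medium and seem inert in albumin medium, where inflammatory cytokines possibly substitute.

Likewise, I read, non-replicating HIV particles opened with little membrane-puncturing peptide make DNA without their usual stabiliser, IP6, perhaps because leftover membrane supports the core. Both assays seem to supply a stand-in for what was removed.

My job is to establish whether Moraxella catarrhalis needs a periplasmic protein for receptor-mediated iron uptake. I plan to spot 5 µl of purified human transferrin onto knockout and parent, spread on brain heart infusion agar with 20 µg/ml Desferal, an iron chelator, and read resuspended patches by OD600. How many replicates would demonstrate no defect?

My readout is only growth, and any substitute supply would conceal a broken route. The counterpart of those cytokines is probably iron escaping transferrin and reaching other transporters. Replication could make me confidently wrong about dispensability.

At 20 µg/ml the background is clean, yet cells lacking the essential receptor TbpA grow normally on transferrin. So I'll first run that mutant and the parent across 10–50 µg/ml, accepting levels where only the parent grows, probably 30–50. Then I'll use six replicates at each end of that range, since high chelator can make an accessory gene look essential.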